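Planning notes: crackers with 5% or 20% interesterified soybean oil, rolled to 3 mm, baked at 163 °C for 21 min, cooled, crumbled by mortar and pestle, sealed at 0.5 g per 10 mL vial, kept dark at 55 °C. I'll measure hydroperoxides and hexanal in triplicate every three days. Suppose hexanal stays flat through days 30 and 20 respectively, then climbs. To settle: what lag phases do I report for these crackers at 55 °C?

Let's imagine our triplicates agree and our blanks are clean, yet the lag phases are wrong. We would look for something every vial shares, and crumbling is the obvious candidate. If starch and protein shield interior fat from air, crushing could start oxidation early in every sample.

For that to matter, oxygen would have to be scarce inside an intact cracker for weeks. But a dry, 3 mm cracker is full of pores and cracks, and oxidation during the lag consumes oxygen very slowly. A mortar mostly breaks it along existing voids, exposing fat that air could already reach. We would expect little shift, and hardly enough to erase a ten-day gap.

Could sealing instead delay oxidation? Each vial holds roughly 80 micromoles of oxygen, while taking about 0.1 g of fat to a peroxide value of 20 meq/kg uses roughly one micromole. We have plenty.

So we report hexanal lag phases at 55 °C of about 30 days for 5% fat and 20 days for 20% fat, defined as the last point before a sustained rise, with three-day resolution. We state that samples were stored crumbled, and report hydroperoxide lags separately from their own curves, since those may end earlier.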